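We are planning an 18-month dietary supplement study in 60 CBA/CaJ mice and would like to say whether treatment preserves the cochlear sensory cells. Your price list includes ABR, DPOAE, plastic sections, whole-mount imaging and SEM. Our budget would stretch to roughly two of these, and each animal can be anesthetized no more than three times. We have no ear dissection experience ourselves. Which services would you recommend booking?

We recommend whole-mount imaging and DPOAE.

1. Whole-mount imaging directly counts surviving inner and outer hair cells. Ask for counts from apex to base, as apical cells can go first. Book it with dissection included, and arrange for us to collect the ears, since prompt fixation is critical.

2. DPOAE tracks outer hair cell function. It can stay nearly normal in old mice despite extensive cell loss, so base any claim of preservation on the counts. Test at baseline, around 12 months and at the end, collecting tissue under that third anesthetic.

Choose ABR instead of DPOAE if overall hearing sensitivity is your main claim. Plastic sections suit strial or neuronal questions, and SEM suits hair bundle detail.

CBA/CaJ mice lose hair cells late, so start at about six months of age and finish near 24, allowing for deaths. Otherwise, controls may have too little loss to reveal protection. Store the second ears fixed for later work.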